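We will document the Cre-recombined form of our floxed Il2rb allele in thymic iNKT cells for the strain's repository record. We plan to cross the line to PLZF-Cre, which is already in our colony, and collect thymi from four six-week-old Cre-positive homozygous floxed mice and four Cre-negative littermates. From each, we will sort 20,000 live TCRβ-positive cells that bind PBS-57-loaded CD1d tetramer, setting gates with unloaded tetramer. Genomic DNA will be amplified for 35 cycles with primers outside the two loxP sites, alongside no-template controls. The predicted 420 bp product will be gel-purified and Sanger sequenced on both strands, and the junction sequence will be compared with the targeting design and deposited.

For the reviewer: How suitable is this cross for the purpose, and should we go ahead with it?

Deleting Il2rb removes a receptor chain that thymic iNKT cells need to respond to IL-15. Whether this cross actually deprives them of it is less certain, since excision takes time, some cells may escape, and receptor already made can outlast the gene. Does the proposal depend on prompt or complete loss? It would if the aim were to infer the receptor's function from cell numbers or subsets. The record, however, needs only the sequence of the junction, which is the same whenever recombination occurs and however much protein remains.

What matters is having some recombined template. Twenty thousand cells contain about 40,000 copies of the locus, so even one percent recombination would supply about 400, ample for 35 cycles. With primers outside the loxP sites, intact alleles give a longer product or none, and gel purification will isolate the 420 bp band. The littermates and no-template reactions should reveal an inherited deletion or carryover, and sequencing both strands will establish the product's identity.

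The cross is suitable and the driver is already in the colony, so I recommend going ahead as proposed.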